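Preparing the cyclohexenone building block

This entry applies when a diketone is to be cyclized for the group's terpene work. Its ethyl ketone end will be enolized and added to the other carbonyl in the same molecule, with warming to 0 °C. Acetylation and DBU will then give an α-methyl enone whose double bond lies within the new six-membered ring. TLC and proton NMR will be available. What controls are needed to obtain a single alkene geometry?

No special controls are needed. Enolization temperature matters when complex polyketide ethyl ketones and saturated aldehydes are joined with LiTMP to make open-chain enones. There, on limited precedent, exceeding −30 °C leaves roughly a quarter Z after elimination. Here the six-membered ring permits only one geometry, however the enolate is handled.

1. Cyclize with the planned warming and follow by TLC. Choose the temperature for clean conversion, since it cannot alter the geometry of the ring alkene.
2. Quench and isolate the aldol products, retaining any enone already formed, because that is the desired material.
3. Acetylate the alcohol to make a better leaving group, and check that it has been consumed.
4. Stir with DBU until elimination is complete. Quench with pH 7 buffer and purify to remove the base and by-products.
5. Confirm connectivity and purity by NMR, because a fixed geometry does not exclude ordinary side reactions.

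Paired cold and warm runs would reveal nothing about E/Z here, so proceed with the usual preparation.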